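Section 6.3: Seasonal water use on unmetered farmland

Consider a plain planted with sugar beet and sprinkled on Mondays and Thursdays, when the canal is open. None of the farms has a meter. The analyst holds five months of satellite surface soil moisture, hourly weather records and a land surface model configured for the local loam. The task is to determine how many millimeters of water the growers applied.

The amount is inferred by finding which simulated inputs reproduce the observed moisture. Spreading those inputs evenly through time is convenient, but it can leave the model persistently drier than the same water delivered in pulses. The fit then demands too much water. An offset of only 0.01 cm³/cm³ can change the answer by a fifth or more. Allow for an excess of roughly a third with twice-weekly watering, or half with daily morning watering, even when weekly correlation is excellent.

1. Restrict simulated irrigation to the real days and hours. If the hours are uncertain, repeat with plausible alternatives and report the spread.
2. Examine offsets over similar unirrigated land. Do not rescale observations to an unirrigated simulation, which removes the signal.
3. Simulate about 100 amounts per window of 16–24 days.
4. Assign normalized weights proportional to exp(−Σ(observed − simulated)²/(2σ²)), with σ the observation error standard deviation.
5. Deduct precipitation from the weighted mean input, resample states, and continue.

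The evidence is mixed across settings. Measure your own seasonal bias by recovering known synthetic totals with correct and incorrect schedules.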